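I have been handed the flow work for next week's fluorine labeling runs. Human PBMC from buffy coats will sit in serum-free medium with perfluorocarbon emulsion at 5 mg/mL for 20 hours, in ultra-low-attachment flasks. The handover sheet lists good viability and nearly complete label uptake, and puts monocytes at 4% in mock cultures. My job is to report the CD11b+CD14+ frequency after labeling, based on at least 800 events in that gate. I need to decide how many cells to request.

These percentages come from whichever cells leave the flask and still stain for CD14. Labeled monocytes may cling even to low-attachment plastic despite scraping, or they may internalize CD14 as they take up emulsion. The cause is unsettled, but their measured share can fall to around a tenth of the mock value. Viability and uptake only describe the recovered cells, so the handover sheet cannot reassure me.

Simply dividing 800 by 0.04 would give 20,000 events, which might contain fewer than 100 monocytes. Even quadrupling that would leave me short.

First I will confirm the 4% in a mock flask cultured and harvested exactly like the labeled one. Multiplying by 0.06–0.12 tells me to expect about 0.24–0.48% after labeling.

For acquisition I will use the more cautious factor of 0.05. That makes 800 / (0.04 × 0.05) = 400,000 live events. If viability is 90% and 60% of cells survive staining and gating, I need 400,000 / (0.90 × 0.60), or about 740,000 cells. I will request 800,000 per tube and stop acquisition at 800 monocytes.

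The evidence for that factor is thin, so I will start with paired flasks from several donors, including any transport delay the real samples will face. Then I will swap 0.05 for something a little under my lowest labeled-to-mock ratio.

Recovery needs its own line in my report. I will compare absolute monocyte yields, look at the emptied flasks, and stain whatever a further cold EDTA rinse releases. Adding CD33 and HLA-DR will let me find monocytes without CD14. Monocytes in the rinse would point to sticking, whereas normal numbers with weak CD14 would point to marker loss. The rinse is only a diagnostic, since no harvesting fix is validated. If cells really are missing, I must say that those I counted may be unrepresentative.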